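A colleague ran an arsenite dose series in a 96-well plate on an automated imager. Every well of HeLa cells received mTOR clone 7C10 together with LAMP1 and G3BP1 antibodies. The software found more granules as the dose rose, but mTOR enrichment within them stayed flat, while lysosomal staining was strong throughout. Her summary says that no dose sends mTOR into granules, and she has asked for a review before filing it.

The flat curve cannot support that conclusion, because 7C10 shows lysosomal mTOR and can miss the granule pool at every dose. Rerun each dose in paired wells, using 7C10 with LAMP1 in one and a granule-detecting antibody, such as Santa Cruz sc-1549-R, with G3BP1 in the other. They need separate wells because both are rabbit. Plot enrichment over nearby cytoplasm separately for each antibody. This selectivity rests on qualitative evidence, so include mTOR knockdown wells to check that any granule signal is specific.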